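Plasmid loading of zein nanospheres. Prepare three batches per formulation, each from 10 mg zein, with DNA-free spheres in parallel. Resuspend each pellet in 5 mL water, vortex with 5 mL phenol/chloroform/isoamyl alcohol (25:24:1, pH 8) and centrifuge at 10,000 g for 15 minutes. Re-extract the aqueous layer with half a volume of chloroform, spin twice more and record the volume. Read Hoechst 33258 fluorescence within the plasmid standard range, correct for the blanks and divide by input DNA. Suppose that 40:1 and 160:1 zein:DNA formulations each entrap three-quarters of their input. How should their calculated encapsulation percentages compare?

With 10 mg of zein, the 40:1 formulation receives 250 µg of DNA and the 160:1 formulation receives 62.5 µg. At three-quarters entrapment, their pellets hold about 188 µg and 47 µg, giving roughly 38 and 9.4 µg/mL when released into 5 mL. Both are easily measured with Hoechst 33258 after dilution into the standard range.

The calculation assumes that extraction frees the DNA. If a substantial fixed amount stayed with the zein, both values would be low, and the 160:1 value would suffer more because it has a quarter as much DNA for the same protein. That would require the spheres to survive the solvent or the protein to hold DNA tightly, and neither is likely. Zein is a hydrophobic protein that phenol readily dissolves, and it has very few basic residues with which to grip DNA. At pH 8, plasmid partitions strongly into the aqueous phase. Ten milligrams of protein is also a light load for 5 mL of organic solvent, so there should be little interface material to trap it.

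Some aqueous phase is left behind at each transfer, but with millilitre volumes this should cost only several percent, in the same proportion for both formulations. The chloroform step removes residual phenol, and the DNA-free spheres correct for any fluorescence contributed by the zein.

For each batch, multiply the blank-corrected concentration by the dilution factor and recorded volume, divide by that formulation's own input, and report the mean and standard deviation of the three batches. Loading per mass of zein will differ fourfold, at about 19 versus 4.7 µg/mg. The calculated encapsulation percentages should be essentially the same, both near 75% or slightly below it from transfer losses.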